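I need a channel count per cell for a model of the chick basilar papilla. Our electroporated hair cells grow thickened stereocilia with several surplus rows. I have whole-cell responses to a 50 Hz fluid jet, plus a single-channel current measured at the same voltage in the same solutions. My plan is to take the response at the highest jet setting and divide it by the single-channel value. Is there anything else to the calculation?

The division is fine, but your numerator may be too small. In bundles like these, gentle flow can leave channels unrecruited, while your highest setting may pull the rows apart and destroy transduction.

Record new cells at a sine amplitude that keeps the bundle cohesive. Give two matching bursts with a steady push toward the tallest row between them. Try a push lasting 100 ms at about 25% of the sine's peak drive, and increase only the push, carefully, until burst two grows no further. Leave several seconds between sweeps.

Now divide the second burst's mean peak-to-peak current by the first's. Values above one point to channels the sine alone missed. Values near one with flattened peaks support saturation, and lower values suggest adaptation, rundown or injury. Reject sweeps taken after splitting or lasting current loss.

Use the largest repeatable current as your numerator, and treat the count as a minimum. The approach has only limited backing, from immature mouse cells, so run pairs without the push to rule out an effect of repetition in chick.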